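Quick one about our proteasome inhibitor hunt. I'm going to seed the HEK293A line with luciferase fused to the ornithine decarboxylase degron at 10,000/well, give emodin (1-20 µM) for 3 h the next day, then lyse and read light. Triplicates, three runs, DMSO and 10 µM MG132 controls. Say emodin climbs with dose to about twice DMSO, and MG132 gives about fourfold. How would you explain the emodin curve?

The ODC degron sends luciferase straight to the 26S proteasome without needing ubiquitin, so the reporter turns over quickly and builds up when degradation slows. Your MG132 control gives the scale. If it blocks degradation almost completely and synthesis stays constant, a fourfold rise in 3 h implies a half-life of roughly 40 minutes. On the same assumptions, a doubling means that degradation has slowed by roughly 60%.

Could emodin be acting on luciferase itself? It is a coloured, flat aromatic compound, so it might absorb some light or inhibit the enzyme, but both would lower your signal. The route to a false rise is that an inhibitor binds and stabilises luciferase in the cell, then lets go when diluted into the assay reagent. That effect is most familiar with ordinary luciferase over long incubations, where binding protects the enzyme from slow spontaneous unfolding and loss. Here, turnover is driven by a degron and the proteasome's active unfolding. Emodin would have to occupy most of the reporter, hold it tightly enough to resist that unfolding, and still release it for the reading. That is possible, but it is a more demanding explanation for a doubling within 3 h.

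Differences in cell number won't account for it either, since the cells can't double in that time, and any loss of cells would reduce the light.

So I would read the curve as dose-dependent accumulation of the reporter, most likely because emodin partially inhibits its proteasomal degradation. At the top dose it gives about a third of the MG132 increase over DMSO. That makes emodin a moderately active hit, worth taking into a direct proteasome activity assay to find out where it acts.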